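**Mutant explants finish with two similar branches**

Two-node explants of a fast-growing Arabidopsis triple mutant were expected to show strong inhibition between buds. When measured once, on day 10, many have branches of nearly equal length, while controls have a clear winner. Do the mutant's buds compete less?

Final lengths cannot tell you. In some lines the dominant branch often stalls and the inhibited bud draws level, even within ten days. Rerun the assay with daily measurements, and trace top against bottom bud length for each explant in date order. A diagonal trace means concurrent growth and suggests weak competition. A trace that runs along an axis before veering toward the diagonal fits strong inhibition followed by release. Tally these patterns by genotype, and report weaker competition only if concurrent growth is more frequent in the mutant.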